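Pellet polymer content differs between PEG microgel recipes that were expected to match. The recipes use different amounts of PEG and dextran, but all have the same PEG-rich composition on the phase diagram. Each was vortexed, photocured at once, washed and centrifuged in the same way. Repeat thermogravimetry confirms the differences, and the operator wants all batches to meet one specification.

The likely cause is unequal overall PEG. Vortexing is thought to partially homogenize the phases, so matching their equilibrium compositions does not match the products.

Plot pellet content against overall PEG across at least a twofold range. Fit a slope and intercept, read off the concentration meeting your specification, and use it in every recipe. Keep curing immediate, since lengthy holds push polymer content upward. If stiffness must agree, match the phase volume ratio as well.

This guidance has a narrow evidence base. Check that two recipes with equal PEG on different tie-lines give comparable pellets.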